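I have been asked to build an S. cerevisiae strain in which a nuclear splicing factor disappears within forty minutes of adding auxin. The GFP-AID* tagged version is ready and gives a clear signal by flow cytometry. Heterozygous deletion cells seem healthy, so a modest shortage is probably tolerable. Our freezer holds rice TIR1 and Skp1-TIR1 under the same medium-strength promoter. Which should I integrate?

My instinct says the fusion, since tethering should aid ligase assembly and helps in fission yeast. In budding yeast, though, it can slow degradation. I should expect nuclear clearance in around two hours with it, against roughly twenty minutes with plain TIR1. I will use plain TIR1 and accept losing perhaps a third of the protein beforehand. Those estimates come from limited reporter work, so I will calculate leak as 1 − F(receptor)/F(no receptor) from uninduced, background-subtracted fluorescence, then add 1 mM NAA and read every five minutes.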